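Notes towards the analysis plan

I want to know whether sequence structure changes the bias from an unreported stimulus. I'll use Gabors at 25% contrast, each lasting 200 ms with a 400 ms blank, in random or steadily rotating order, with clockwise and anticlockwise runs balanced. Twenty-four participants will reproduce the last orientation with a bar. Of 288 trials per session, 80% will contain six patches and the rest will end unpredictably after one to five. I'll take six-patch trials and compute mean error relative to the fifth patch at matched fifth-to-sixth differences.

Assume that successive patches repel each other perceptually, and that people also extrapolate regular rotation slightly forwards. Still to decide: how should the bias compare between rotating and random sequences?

The bar records the remembered final orientation, so it sums every influence on that memory. Suppose the fifth patch is at 0° and the sixth at 20°. Repulsion pushes the report beyond 20°, and extrapolation of the rotation does the same. Random sequences offer no steady rotation to extrapolate, leaving mainly repulsion. Errors must be signed relative to the final step before pooling, or clockwise and anticlockwise biases will cancel.

One concern is that participants might ignore the fifth patch, since only about 4% of trials end there if early endings are evenly spread. However, those endings give some reason to track every patch, and sensory repulsion doesn't require an intention to report the adaptor. Reduced attention could shrink the effect, but reversing the comparison would require a loss specific to rotating sequences that exceeded the extrapolation. The stopping probabilities are the same in both conditions, so this is unlikely. Accuracy on five-patch trials offers a rough check.

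Earlier patches also differ between conditions. During rotation, the fourth lies consistently behind the target, whereas in random sequences its influence tends to average out. Some extra repulsion could therefore appear even without extrapolation. That patch is older and twice as far away in orientation, so its contribution should usually be modest, though greater with small steps. It works in the predicted direction and matters only when attributing the whole difference to extrapolation. The random trials can be used to estimate it.

Under the stated assumptions, both conditions should show bias away from the fifth patch, and the bias should be larger in rotating sequences at matched final steps. With attraction coded as positive, both means should be negative and the rotating mean more negative. This need not imply stronger perceptual repulsion, because forward extrapolation adds to the same measurement.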